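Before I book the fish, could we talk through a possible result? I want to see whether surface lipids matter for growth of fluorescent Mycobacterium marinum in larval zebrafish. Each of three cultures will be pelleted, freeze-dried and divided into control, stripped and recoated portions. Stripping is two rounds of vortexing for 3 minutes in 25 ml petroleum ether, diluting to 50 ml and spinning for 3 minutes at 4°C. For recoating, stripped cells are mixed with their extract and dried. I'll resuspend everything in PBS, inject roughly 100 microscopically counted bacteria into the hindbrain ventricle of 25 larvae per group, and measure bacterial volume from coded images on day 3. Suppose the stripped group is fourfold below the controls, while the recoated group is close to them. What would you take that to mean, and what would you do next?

Let's line up what each portion has been through. All three come from the same culture and are freeze-dried, so that injury is shared. Stripped and control cells differ in surface lipid, but also in solvent exposure, vortexing and spinning. Since a microscope counts dead bacteria too, killing about three quarters of the stripped cells could by itself give a fourfold deficit.

Now we add the recoated group. Those cells have had the same extraction, plus further solvent contact and drying, yet they grow like controls. Returning lipid cannot revive dead bacteria, so solvent killing on the required scale should have pulled this group down as well. That fits the chemistry, since petroleum ether on dry mycobacteria mainly removes loosely held outer lipids. We can set that explanation aside.

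Could the rescue be a dosing error that doesn't cancel? Lipid-coated cells may clump more, so one counted object could contain several bacteria. But we would need about fourfold undercounting in both coated groups relative to the stripped one. Aggregation that extensive should be apparent while counting fluorescent rods, and images just after injection would confirm similar starting volumes.

So we'd take the result to mean that extractable surface lipids promote early bacterial expansion in the larvae, and that putting them back restores it. Because the bacteria can remake these lipids as they grow, the benefit probably comes early, although a day 3 volume can't separate initial survival from later replication. It is reasonable to book the fish. Next we'd plate the inocula and image from day 0 to day 3 to see when the gap opens, then recoat with extract lacking individual lipid classes and add each back. PDIM is a sensible first candidate for the component responsible.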